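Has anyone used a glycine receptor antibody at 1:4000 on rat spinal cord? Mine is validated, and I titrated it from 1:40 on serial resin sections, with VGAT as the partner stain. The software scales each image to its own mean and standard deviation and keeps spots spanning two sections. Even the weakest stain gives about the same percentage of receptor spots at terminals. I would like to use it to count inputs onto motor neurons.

Your software rescales every image and filters spots by size. Under those conditions, the synaptic percentage can stay flat as staining fails, because spots are lost both at terminals and elsewhere. Across your range, you might detect two- to eightfold fewer inputs without that percentage warning you.

Plot receptor–VGAT pairs divided by tissue volume against dilution, and work where this density is still near its maximum. The percentage is better suited to ranking rival antibodies. Evidence comes only from sparse mouse cortex work, so repeat the plot on fresh spinal sections.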